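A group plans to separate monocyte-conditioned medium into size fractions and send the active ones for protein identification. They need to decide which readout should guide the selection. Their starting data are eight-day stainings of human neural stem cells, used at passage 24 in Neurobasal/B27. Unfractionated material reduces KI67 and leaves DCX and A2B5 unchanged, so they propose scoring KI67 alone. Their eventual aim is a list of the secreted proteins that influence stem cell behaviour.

Fractionation recovers only activities that its assay detects. Think of each measurement as:

observed positivity = baseline + stimulus × responsiveness + noise.

Subtracting a control removes the baseline, but a zero difference can still mean either no stimulus or no responsiveness. Responsiveness also varies by marker. Neurobasal/B27 can silence the DCX and A2B5 responses, and prolonged passaging can abolish the A2B5 response, while KI67 keeps falling. Selecting on KI67 could therefore discard differentiation factors.

It follows that the group must hold the stimulus constant and vary the recipient conditions before fractionating. They should test one batch on cells below passage 10, in KnockOut DMEM/F-12 with 2% B27 and in Neurobasal/B27. Each base needs eight days at 5%, 12.5% and 25%, matched incubated cell-free controls, and a known inducer.

Because responsiveness modifies the stimulus, it appears in the interactions of: percent positive ~ conditioning × basal medium × dose + (1 | experiment).

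If differentiation emerges, they should screen fractions in that condition with all three markers. The masking evidence covers only one line, which makes this local check necessary.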